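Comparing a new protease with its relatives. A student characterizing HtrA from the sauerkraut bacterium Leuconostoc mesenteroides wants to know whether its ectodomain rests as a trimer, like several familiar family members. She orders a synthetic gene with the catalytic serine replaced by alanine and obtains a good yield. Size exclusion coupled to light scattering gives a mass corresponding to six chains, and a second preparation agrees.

An accurate mass describes only the molecule that was measured. Here that molecule is a variant, and loss of the catalytic serine can be enough to shift an HtrA from monomers to mostly hexamers. Trapped host peptides may contribute, but the substitution can also perturb the protein as far away as its PDZ domain. Even a ligand-free variant is therefore an unproven stand-in. The effect has been established in a single enzyme, and each new homolog needs its own test.

The student should express the same construct with serine restored. Gram-positive ectodomains can often be isolated in active form, so fear of self-cleavage should not deter her. After confirming chain length by electrophoresis and activity on β-casein, she should repeat the measurement on both proteins at the same concentrations, without substrate. Measured mass divided by sequence mass gives the subunit count, and the wild-type value defines the resting state.

A count of one would be credible, since trimers are not universal in this family. It would still leave open whether the enzyme assembles on membranes or around substrates.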